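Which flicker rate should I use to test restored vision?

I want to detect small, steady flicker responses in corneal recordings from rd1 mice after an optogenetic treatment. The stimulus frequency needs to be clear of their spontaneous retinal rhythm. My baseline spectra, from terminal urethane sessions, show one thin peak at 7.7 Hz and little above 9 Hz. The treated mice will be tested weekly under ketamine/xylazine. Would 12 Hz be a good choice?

No, 12 Hz will probably land in the middle of the rhythm. The quiet region in your baseline is a product of urethane, which lowers the rd1 oscillation to 7-8 Hz and squeezes it to about 1 Hz wide. In your weekly sessions, expect it at 10-15 Hz with a half-maximum width near 5 Hz. That frequency is also what isolated retina produces, and it holds whether or not the mouse is paralysed and ventilated. Spontaneous power could then bury a response or be mistaken for one.

Collect new dark baselines under the same ketamine/xylazine regimen as your tests, with no benzodiazepine. For each eye, average the spectra of artefact-free five-second epochs and fit Gaussian peaks over an aperiodic background in log power. Multiply the standard deviation by 2.355 to obtain the width. Choose a flicker rate well outside the band covered by all the eyes, clear of breathing and heartbeat, and slow enough for your opsin to follow.

The anaesthetic evidence is thin, so include a stimulus-free block in every session to confirm that your chosen frequency stays quiet.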